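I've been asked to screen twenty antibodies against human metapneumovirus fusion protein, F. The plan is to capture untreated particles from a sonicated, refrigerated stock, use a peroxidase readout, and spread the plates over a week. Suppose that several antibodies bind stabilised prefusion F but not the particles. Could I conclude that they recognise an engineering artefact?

My antigen will be waiting with nothing to hold its shape. Anything still able to change tends to drift from its original form, even when cold. Mouse blood on ice can lose arginine and gain ornithine, probably because an enzyme keeps working.

Here F could refold, and I'd discard good antibodies because their target had gone. On respiratory syncytial virus A2, prefusion F can be scarce after sonication and almost absent after three days at 4 °C. For metapneumovirus, that is only a suspicion.

I'll time a gentle, unsonicated harvest, screen that day, and compare fresh with week-old particles using known prefusion-specific and total-F antibodies. If only the prefusion signal fades, I'll try fixing fresh material, titrating formaldehyde around the 0.05% that suits A2 and requiring both signals to survive.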